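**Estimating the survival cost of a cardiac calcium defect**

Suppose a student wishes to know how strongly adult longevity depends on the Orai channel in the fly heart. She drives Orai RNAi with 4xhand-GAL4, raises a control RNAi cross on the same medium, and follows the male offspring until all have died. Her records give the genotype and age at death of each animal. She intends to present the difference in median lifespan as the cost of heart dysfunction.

A survival curve reflects harm in every tissue where the driver acts. Unlike tinman, hand is expressed in the accessory pumps called wing hearts, and depleting Orai or Stim with 4xhand-GAL4 can leave wings blistered or ragged. Only the knockdown group bears this extra burden, so the student's estimate may be about two and a half times too large. Pump failure followed by entrapment in food is the likely explanation, although it remains unproven.

She must therefore begin again with groups that are equally wingless. On eclosion day, both wings are cut near the hinge in controls and knockdowns alike, regardless of appearance and under equally brief anesthesia. At least three independent cohorts of about 30 flies per genotype are followed, and Kaplan–Meier medians give the result for each:

Deficit = wingless control median − wingless knockdown median.

Intact siblings reveal how much the wings add, an amount that should be measured for each gene. Finally, knockdown with the wing-sparing driver tinC-GAL4 provides an independent check. Agreement with the wingless deficit supports a cardiac cause.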